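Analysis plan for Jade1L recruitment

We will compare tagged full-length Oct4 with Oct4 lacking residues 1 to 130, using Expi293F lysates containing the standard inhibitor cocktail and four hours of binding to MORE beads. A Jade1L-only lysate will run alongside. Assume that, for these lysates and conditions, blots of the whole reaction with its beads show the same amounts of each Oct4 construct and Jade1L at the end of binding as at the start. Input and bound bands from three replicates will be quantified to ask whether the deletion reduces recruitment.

A pull-down can report binding only by protein that lasts through the incubation. When a construct is degraded along the way, as this Oct4 truncation appears to be in some Expi293F pull-downs, it can resemble a weak binder despite a normal starting input. That is the reason for routinely adding MG-132 to long incubations when survival is unknown.

Here survival is known. The start and end samples include both liquid and beads, so they account for all the protein, and neither construct nor Jade1L declines. The standard cocktail is therefore sufficient, and we will run the protocol as written, without MG-132.

For each replicate, we will divide bound Jade1L by the Jade1L in the matching input, since full-length Oct4 lowers its level in these cells and the truncation does not. We will then subtract the Jade1L-only ratio to remove direct binding to the beads. Comparisons will be made below saturation and at similar Oct4 recovery. A consistently lower corrected ratio for the truncation will be reported as reduced recruitment, and matching ratios as no detectable effect.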